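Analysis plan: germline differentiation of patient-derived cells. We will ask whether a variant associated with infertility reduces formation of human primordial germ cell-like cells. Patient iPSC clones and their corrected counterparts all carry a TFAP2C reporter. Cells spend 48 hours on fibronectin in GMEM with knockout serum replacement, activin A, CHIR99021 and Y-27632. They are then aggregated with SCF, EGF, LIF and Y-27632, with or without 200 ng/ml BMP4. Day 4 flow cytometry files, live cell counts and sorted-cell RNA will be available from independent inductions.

The role of the BMP4-free arm depends on what precedes aggregation. When preinduction combines BMP4 with a WNT agonist, further BMP4 can suppress induction in some lines, and that arm must be evaluated as a possible working condition. Our preinduction uses activin A and CHIR99021 without BMP4. The aggregate medium provides the first added BMP, so 200 ng/ml will be the induction condition and omission will be the negative control, as is standard.

1. Mask genotype labels. Exclude debris, doublets and dead cells by the same rules in every file.

2. Set the reporter gate for each clone and run using its BMP4-free aggregates. Check autofluorescence against reporter-free cells, then fix the gate before opening the induced samples.

3. Inspect the negative controls, which should contain few or no bright cells. If a distinct positive population appears, check sample labels, medium preparation and cell identity before accepting the run.

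4. Record the positive fraction among live single cells. Calculate yield as that fraction multiplied by live cells per aggregate. Report both, since poor survival can leave a high percentage but few usable cells.

5. Average replicate wells to obtain one value per clone per induction. Wells from a shared preparation will not count as independent observations.

6. Calculate the difference between each patient clone and its corrected counterpart within each run at 200 ng/ml. Report the mean difference and 95% confidence interval for each pair, for both outcomes.

7. Verify that sorted positive cells express SOX17, TFAP2C, POU5F1 and NANOS3, with less SOX2 than the starting iPSCs.

A reduction that is consistent across clone pairs will support an effect of the variant on induction under these conditions. Disagreement between pairs will be reported as possible clonal variation. Neither outcome will establish whether the cells can form functional gametes.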